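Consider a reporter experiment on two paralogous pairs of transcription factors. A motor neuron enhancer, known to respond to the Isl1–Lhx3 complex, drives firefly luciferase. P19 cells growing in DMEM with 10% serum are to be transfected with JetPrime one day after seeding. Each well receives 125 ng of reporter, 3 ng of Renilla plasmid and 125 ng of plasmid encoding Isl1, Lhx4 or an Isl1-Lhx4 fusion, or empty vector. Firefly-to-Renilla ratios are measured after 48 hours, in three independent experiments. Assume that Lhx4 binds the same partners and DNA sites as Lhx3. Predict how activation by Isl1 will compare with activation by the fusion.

A P19 cell in serum, without retinoic acid or aggregation, remains a dividing, largely undifferentiated cell. It takes up plasmid over several hours and accumulates the encoded protein during the following day. It already contains the widespread cofactor Ldb1 (NLI), but little Isl1, Lhx3 or Lhx4.

When Isl1 arrives alone, it can bind Ldb1, but lacks the Lhx partner needed to form the hexameric complex that efficiently activates this enhancer. The fusion supplies both partners together in equal amounts. Given that Lhx4 binds the same partners and sites as Lhx3, the fusion should assemble with Ldb1 and drive luciferase through the remaining time. The tether could in principle hinder assembly, but these proteins have flexible regions between their domains, so serious interference is unlikely.

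The cell's own Lhx3 or Lhx4 could partner the introduced Isl1 and narrow the gap. To erase it, however, they would have to approach the level of a plasmid-expressed protein, which is implausible in undifferentiated P19 cells. Isl1 alone is unlikely to induce that much within 48 hours. The fusion might begin to switch on endogenous motor neuron genes, but that would follow from its own activity and reinforce the difference. Baseline activity is captured by the empty vector.

The fusion should therefore activate much more strongly than Isl1. Isl1 alone should stay at or slightly above the empty vector level, whereas the fusion should give robust induction, as a rough estimate tenfold or more.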